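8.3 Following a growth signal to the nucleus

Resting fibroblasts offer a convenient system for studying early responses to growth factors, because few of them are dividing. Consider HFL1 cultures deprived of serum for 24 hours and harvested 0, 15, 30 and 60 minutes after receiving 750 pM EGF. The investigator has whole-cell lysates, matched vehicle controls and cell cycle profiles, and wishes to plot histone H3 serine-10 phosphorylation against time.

The customary approach uses a single H3S10ph antibody, but many of these lose their grip when the adjacent lysine 9 is dimethylated. In resting lung fibroblasts, doubly modified tails can outnumber those with phosphate alone by roughly threefold, and they carry the detectable EGF response. The plotted line may therefore stay flat while phosphorylation climbs.

The better design centers on an H3K9me2S10ph antibody, with companion blots for conventional S10ph and total H3. Selectivity is established first with 0.5 and 1 µg peptide spots: the antibody must bind K9me2S10ph and ignore unmodified, K9me2 and S10ph tails. Membranes are blocked with BSA, and each probe is used within its own linear range. Bands are normalized to actin and then to the corresponding vehicle mean, giving a separate curve for each mark. Cell cycle profiles must agree, since dividing cells inflate the dual signal.

A dual-mark peak near 30 minutes is expected. Because the evidence is limited and varies between laboratories, investigators should inspect both curves before deciding which form responds in their cultures.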